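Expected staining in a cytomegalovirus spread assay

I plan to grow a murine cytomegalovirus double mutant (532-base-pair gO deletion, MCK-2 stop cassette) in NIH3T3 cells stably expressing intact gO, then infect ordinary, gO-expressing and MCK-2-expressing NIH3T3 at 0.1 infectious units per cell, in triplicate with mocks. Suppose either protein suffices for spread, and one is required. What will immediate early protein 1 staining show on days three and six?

Virus grown in complementing cells carries gO protein, so it can enter all three lines, initially infecting roughly 10% of cells. Its progeny can spread only if the new host cell supplies gO or MCK-2.

Could recombination with the cellular gO gene repair the virus? Restoring 532 base pairs requires a rare exchange with a chromosomal copy, using homology on both sides of the deletion. Repaired virus also has little advantage while the producer cells supply gO to every particle. It is therefore unlikely to be common enough to alter the pattern, and any in the stock would reveal itself as occasional expanding foci on ordinary cells.

Ordinary NIH3T3 should show scattered single positive nuclei on day three, with no expansion and possibly fewer by day six. Both gO-expressing and MCK-2-expressing cells should show clusters of positive cells on day three, growing into large foci or widespread infection by day six, though not necessarily at equal rates. Mocks should remain negative.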